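When does a blank deserve my trust? I have been reading about saturation-transfer NMR, which shows where a sugar touches a protein. A central contact can give nothing because its line broadens away, probably through exchange between bound and free forms. It has to touch and also stay sharp.

Then there are chytrid spores, which added metal can protect from a metal-binding inhibitor. Measuring growth during exposure can miss this entirely, since living but arrested spores cover as little area as dead ones. Both methods ask more of the sample than the experimenter intended.

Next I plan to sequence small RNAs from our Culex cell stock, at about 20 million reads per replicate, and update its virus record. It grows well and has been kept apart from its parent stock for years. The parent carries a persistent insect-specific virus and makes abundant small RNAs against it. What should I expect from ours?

I too would be asking for something additional, a reaction from the host, and would lose any positive that doesn't react. The virus is my contact or living spore, and its processing is my sharp line or growth. I may well see viral reads, but if I don't, I could wrongly decide that we have lost the infection.

In Anopheles cells, densovirus can persist with essentially no viral small RNAs although another infected stock of the line is full of them. For Culex and this virus, that is only a suspicion. To settle it, I will run random-primed RT-PCR on our stock, with two viral amplicons, a host gene and parental RNA as a positive control. Until then, a blank library goes down as "undetermined".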